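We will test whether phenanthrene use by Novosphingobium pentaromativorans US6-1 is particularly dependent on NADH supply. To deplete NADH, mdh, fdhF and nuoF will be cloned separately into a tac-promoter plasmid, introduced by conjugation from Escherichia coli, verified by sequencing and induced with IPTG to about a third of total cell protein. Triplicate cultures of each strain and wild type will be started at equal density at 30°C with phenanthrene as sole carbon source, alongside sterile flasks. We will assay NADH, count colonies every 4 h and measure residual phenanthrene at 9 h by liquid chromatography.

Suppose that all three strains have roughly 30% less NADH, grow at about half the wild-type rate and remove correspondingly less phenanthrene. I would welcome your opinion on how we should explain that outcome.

Devoting a third of cell protein to one product diverts enough ribosomes and energy to plausibly halve growth on any substrate. All three strains carry this burden and the wild type does not, so their agreement cannot implicate NADH. Fewer cells would remove correspondingly less phenanthrene, and lower NADH could simply accompany the stress.

You need controls expressing catalytically inactive proteins at matching levels, since an empty vector would miss most of the burden. Compare all strains on phenanthrene and on a non-aromatic substrate, ideally with weaker induction, and normalise removal to biomass over time.

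As it stands, general overexpression burden could explain the whole outcome, which would not establish any particular dependence of phenanthrene use on NADH.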